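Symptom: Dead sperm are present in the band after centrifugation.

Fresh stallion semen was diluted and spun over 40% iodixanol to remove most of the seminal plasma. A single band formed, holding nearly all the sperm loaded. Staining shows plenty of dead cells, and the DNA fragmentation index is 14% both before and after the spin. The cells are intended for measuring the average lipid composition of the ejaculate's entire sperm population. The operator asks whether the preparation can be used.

**Action:** Collect the whole band and carry on with the lipid assay. Draw off the overlying fluid, recover the cells with as little cushion as possible, and wash them as the assay requires. Count them again after washing so that results can be expressed per sperm.

**Explanation:** Living, dead and DNA-fragmented stallion sperm all come to rest on 40% iodixanol. This causes trouble when the purpose is to select intact cells. That job calls for loading semen at 30% between 40% and 20% layers and taking the 20%/30% interface.

Here, the measurement is meant to describe every sperm in the ejaculate, so the damaged cells belong in the sample. Removing them would bias the average. High recovery and an unchanged fragmentation index are consistent with the representative preparation you need.

**Routine check:** For each tube, multiply band volume by concentration and divide by the number loaded. A loss of a few percent through the cushion is normal. Handle all samples alike, and leave the layers as they are.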